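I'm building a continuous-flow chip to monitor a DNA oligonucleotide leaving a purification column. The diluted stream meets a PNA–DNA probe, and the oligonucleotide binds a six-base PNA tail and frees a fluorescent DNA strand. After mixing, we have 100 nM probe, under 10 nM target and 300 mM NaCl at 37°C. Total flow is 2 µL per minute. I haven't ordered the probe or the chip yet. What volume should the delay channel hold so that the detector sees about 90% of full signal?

Most people would start with the all-DNA rate constant of 10⁶ M⁻¹s⁻¹, calculate a 23-second delay and draw a channel holding under 1 µL. Your detector would see only a small fraction of the signal, because DNA displaces DNA from PNA far more slowly.

Change the probe first by extending its tail to ten bases. At your temperature and salt concentration, speed does not level off at six, and those four extra bases could gain around tenfold. Even so, regard 10⁵ M⁻¹s⁻¹ as optimistic.

Next, calculate residence time as 2.3/(kR), with R equal to your 100 nM probe. That gives about four minutes at the optimistic rate and thirteen at 3 × 10⁴ M⁻¹s⁻¹. Multiplying by flow gives roughly 8 and 26 µL. Plan for the larger volume, and keep the whole channel at 37°C.

Before fabrication, check the rate in a cuvette, since directly attached dyes and different sequences may change it. Follow pure target for at least an hour, confirm the endpoint separately, and size the channel from the time you observe.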